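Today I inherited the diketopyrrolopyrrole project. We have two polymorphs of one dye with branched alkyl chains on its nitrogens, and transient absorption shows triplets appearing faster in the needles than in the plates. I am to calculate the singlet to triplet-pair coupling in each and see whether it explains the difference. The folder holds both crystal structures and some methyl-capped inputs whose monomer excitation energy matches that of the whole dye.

The usual move would be to run the methyl inputs, but their matching energy only validates a property of one molecule. In perylenediimides with large long-axis and small short-axis slip, chains lying over the neighbour's π core can change the coupling up to about twofold while barely moving that energy. Hydrogen and methyl both miss the contact. Since the error can have either sign, my polymorphs could swap places.

That evidence is limited, computational and from another dye family, so I need my own test. I will inspect both intact dimers for chain atoms near the partner's core. Where I find any, I will keep the chain through those atoms, with ethyl as the minimum, leaving the orientation, slips and spacing as in the crystal. My branches may well need more.

Then I will compute the coupling with shortened and complete chains at one affordable level, including charge-transfer mixing and both exciton combinations. If they disagree, I will extend the cap. I will call one polymorph more strongly coupled only if the gap clearly exceeds the leftover truncation error.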